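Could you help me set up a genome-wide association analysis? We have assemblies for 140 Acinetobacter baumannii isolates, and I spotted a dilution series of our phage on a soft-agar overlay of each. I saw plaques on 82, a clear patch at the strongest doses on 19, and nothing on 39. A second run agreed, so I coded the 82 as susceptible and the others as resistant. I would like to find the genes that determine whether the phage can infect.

First retest the 58 isolates coded as resistant for phage multiplication in broth. A. baumannii can support a phage in liquid while showing only a patch, or nothing, on agar. Your second run shared that bias, so the present coding could identify genes for plaque formation instead of infection.

1. Dilute each overnight culture 1:100 into 6 ml LB, in triplicate, with phage at 10^4 PFU/ml. Include a known host, phage alone and each isolate alone.
2. Shake at 37°C for three days, transferring 1:100 daily.
3. Filter samples taken before each transfer and at the end. Titre them on one of your 82 isolates that gives easily counted plaques.
4. Score replication where titres stay detectable and well above carryover, with clean controls. Two transfers leave only about 1 PFU/ml of input. Repeat late or single-replicate positives from the original stock, since they may be phage mutants.

Growth curves cannot substitute, because phages can multiply without lowering turbidity. Then run the association, correcting for population structure, with plaquing and replication by either assay as separate traits.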